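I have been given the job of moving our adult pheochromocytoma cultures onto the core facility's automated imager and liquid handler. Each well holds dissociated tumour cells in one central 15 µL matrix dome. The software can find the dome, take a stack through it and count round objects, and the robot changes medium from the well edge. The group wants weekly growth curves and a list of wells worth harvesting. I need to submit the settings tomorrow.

The standard setup crops to the dome and aspirates beside it, but that ignores the very area where these organoids can grow and risks sucking them up. Cells migrate out, and organoids appear on the surrounding floor from roughly the second week. By about the fourth, a web inside the gel has contracted into one dense mass, which the software could rank as my best organoid.

So I will request 4× tiles out to every wall, with focal planes from the floor through the dome, starting on plating day and repeating weekly. The initial dome outline will serve only to label objects as inside or outside. I will fix one size cutoff, exclude plated aggregates and give dense masses their own class, omitted from organoids per viable cell plated.

Feeding stays manual, from a spot I have seen is clear, with a look through the withdrawn medium. For harvest, I will save medium and floor washes before dissolving the gel, tube the masses separately and rescan.

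This behaviour is only thinly documented, so our own full scans must justify any later cropping.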